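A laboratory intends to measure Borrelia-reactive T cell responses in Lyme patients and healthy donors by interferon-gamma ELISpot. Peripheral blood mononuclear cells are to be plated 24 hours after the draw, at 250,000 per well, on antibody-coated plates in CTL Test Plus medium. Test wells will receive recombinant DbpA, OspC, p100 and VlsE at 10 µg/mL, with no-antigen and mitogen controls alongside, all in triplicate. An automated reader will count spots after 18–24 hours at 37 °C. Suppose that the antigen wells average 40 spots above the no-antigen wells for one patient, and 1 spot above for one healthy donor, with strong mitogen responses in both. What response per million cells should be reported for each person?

ELISpot counting assumes viable T cells, working antigen-presenting cells and a background that is the same with and without antigen. It was established largely on mononuclear cells like yours, so the questions are whether the medium or the delay upsets those conditions.

A signal-enhancing medium could provoke interferon secretion without antigen recognition. However, the no-antigen wells contain the same medium, so any such spots are already subtracted. To mislead you, it would have to act together with the protein preparation, perhaps through trace bacterial contaminants, and generate dozens of extra spots. Your healthy donor received that same combination and gained only one spot despite a strong mitogen response. One donor cannot establish diagnostic specificity, but this argues against general stimulation large enough to explain the patient's 40.

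The 24-hour delay also deserves thought, because stored blood can yield activated granulocytes that contaminate the mononuclear fraction and suppress T cells. Whole proteins also need processing by antigen-presenting cells, which a mitogen response does not fully test. Still, next-day processing is common, both samples respond strongly to mitogen, and the patient's antigen response indicates that presentation is working in that sample. Some loss of sensitivity is possible, but it would tend to lower the counts and gives you no basis for a correction factor.

With 250,000 cells per well, multiply the background-subtracted counts by four. Report 160 interferon-gamma spot-forming cells per million mononuclear cells for the patient and 4 per million for the healthy donor. The donor's value is effectively indistinguishable from background, while the patient's indicates a response to the pooled Borrelia antigens, without by itself establishing active infection.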